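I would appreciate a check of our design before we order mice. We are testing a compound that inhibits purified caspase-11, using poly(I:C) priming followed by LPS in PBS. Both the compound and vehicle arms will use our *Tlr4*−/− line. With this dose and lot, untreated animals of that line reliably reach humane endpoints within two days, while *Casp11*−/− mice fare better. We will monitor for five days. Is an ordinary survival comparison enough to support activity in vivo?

Yes, go ahead. This assay misleads when the challenge is mild enough that death still requires TLR4, allowing a TLR4 blocker to pose as a caspase-11 inhibitor. Both of your arms lack that receptor and untreated animals succumb anyway, so its blockade cannot explain any benefit. Keep your dose, randomize the mice, score endpoints blind, and compare the curves with a log-rank test, sizing the groups from your existing survival times. Together with your enzyme data, protection would support caspase-11 inhibition in vivo, although additional downstream effects would remain possible.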